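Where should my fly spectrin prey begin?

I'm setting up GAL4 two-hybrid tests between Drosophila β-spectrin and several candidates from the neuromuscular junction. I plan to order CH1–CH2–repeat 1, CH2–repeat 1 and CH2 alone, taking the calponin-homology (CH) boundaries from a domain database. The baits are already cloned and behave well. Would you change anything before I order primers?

Best answer: Yes, add a prey that begins just after the first helix of CH2. That helix can suppress binding in mammalian β-spectrins, and all three of your fragments contain it. They could therefore all fail for one reason, even with CH1 gone.

Align your protein with mouse βII-spectrin and find the equivalents of residues 185–411 and 169–411, checking the helix against a structural model. The first lacks the helix while retaining the rest of CH2, the linker and repeat 1. The second is its matched control and serves candidates that need a complete CH2. Keep your longest construct if any candidate might bind CH1, and drop CH2 alone.

Score them on 0, 1, 2, 5 and 10 mM 3-aminotriazole, continuing toward 200 mM as needed to rank them. That range comes from LexA work, so yours may differ.

In flies this cut is a hedge, and the matched pair will tell you whether it matters. Blot weak preys, and use bait point mutants and a similarly cut paralogue to check for stickiness.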